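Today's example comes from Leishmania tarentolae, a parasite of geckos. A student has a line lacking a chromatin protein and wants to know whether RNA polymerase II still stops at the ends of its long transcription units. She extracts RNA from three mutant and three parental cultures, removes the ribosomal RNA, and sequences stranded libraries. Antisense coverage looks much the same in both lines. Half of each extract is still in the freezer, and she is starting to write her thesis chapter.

Writing "termination is normal" would claim more than she has measured. Consider a relative, bloodstream-form Trypanosoma brucei, where depleted libraries carry 10–100 times more baseline antisense than poly(A) libraries. That background probably explains why they miss the local peaks caused by losing base J. When a fraction f rises k-fold, the total changes by a factor of 1 + f(k − 1). Quadruple one percent and you see 1.03-fold, however deeply you sequence. Yet depletion reveals the broad rise after histone H4v loss, which poly(A) selection barely registers.

So she should thaw all six extracts and add stranded oligo(dT) libraries. She should count each strand in 5 kb windows, scale to reads per million mapped, and divide mutant by parent within each preparation. Then she should score peaks at termination sites separately from increases across units.

Will Leishmania behave the same way? We cannot assume so, since J loss causes much stronger readthrough there. Comparing parental antisense between her two preparations will show how much background she actually faces.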